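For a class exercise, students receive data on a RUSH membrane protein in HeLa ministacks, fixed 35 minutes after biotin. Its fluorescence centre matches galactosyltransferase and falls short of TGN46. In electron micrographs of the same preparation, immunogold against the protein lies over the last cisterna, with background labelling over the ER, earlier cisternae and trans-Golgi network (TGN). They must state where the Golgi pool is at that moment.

1. How does a fluorescence centre arise? It averages the positions of all labelled molecules, so simultaneous cis and TGN pools can imitate trans localisation.

2. Is that happening here? No. The gold shows a single pool in the last cisterna, so the centre represents it faithfully.

3. What should be reported? The protein is in the trans-Golgi at 35 minutes, and this answer needs no further experiment. Results elsewhere are mixed, so check against your own markers before assuming the same position in other cells.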